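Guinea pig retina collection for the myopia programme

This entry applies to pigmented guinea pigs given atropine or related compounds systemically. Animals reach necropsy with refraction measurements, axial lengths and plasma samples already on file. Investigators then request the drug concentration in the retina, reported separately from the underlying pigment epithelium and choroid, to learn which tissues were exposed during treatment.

1. Withdraw aqueous and vitreous before enucleation to prevent globe collapse.
2. Immerse the eye in 10% neutral buffered formalin, then lift off the firmed retina. Unfixed retina retains drug-laden pigment and can read severalfold high.
3. Start with 90 minutes at room temperature and confirm separation histologically, because that timing was developed for rats.
4. Check each compound's recovery as 100 × fixed/fresh concentration, using undivided posterior segments from paired eyes. Pigmented eyes may lose little, but evidence is sparse, and this check cannot detect movement between layers.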